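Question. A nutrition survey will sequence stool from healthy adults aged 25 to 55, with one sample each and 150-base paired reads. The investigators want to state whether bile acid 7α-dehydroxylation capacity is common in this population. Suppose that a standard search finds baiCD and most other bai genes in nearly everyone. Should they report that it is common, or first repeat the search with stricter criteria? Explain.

Model answer. Near-universal detection can suggest markers shared with organisms other than the intended ones. To create a false impression of commonness, however, those organisms must supply the signal in many people who lack true carriers. That probably happens in short bowel syndrome, where five bai genes, including baiCD, can appear with almost no secondary bile acids, and calls should rest on baiE.

These participants are healthy adults, most of whom carry the pathway. Widespread detection is therefore the expected result, and agrees with the normal predominance of secondary bile acids in adult stool. The investigators should keep their standard search, state its references and thresholds, and report that the capacity is common.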